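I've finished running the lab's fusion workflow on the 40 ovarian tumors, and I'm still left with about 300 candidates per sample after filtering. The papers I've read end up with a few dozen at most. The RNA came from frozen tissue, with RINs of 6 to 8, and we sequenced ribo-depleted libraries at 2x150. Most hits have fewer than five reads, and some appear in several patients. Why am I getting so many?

Most likely you're seeing ordinary background that those papers filtered more aggressively. Ribo-depleted libraries contain plenty of unspliced and circular RNA, which adds to the chimeras from library preparation and mismapping. Your RINs are adequate, and 300 mostly weak calls doesn't suggest failed samples.

Start with read support, which should remove the most. Require about five unique supporting fragments, including at least one or two split reads, and agreement between at least two callers. Check whether your workflow pools every caller's output or keeps low-confidence calls. At 2x150, mates often overlap, so trim adapters and don't insist on spanning pairs.

Next, tackle the recurrent hits. Remove those found in normal tissue lists such as GTEx, same-strand neighbors within about 200 kb, and pairs involving paralogs, pseudogenes, or mitochondrial or ribosomal RNA. Flag identical junctions in three or more patients, since true recurrent fusions are uncommon in ovarian carcinoma. Count only patients in whom callers agree, or one noisy caller can make a real fusion look like a common artifact. Exempt known drivers and review them by hand, even at low counts or from a single caller.

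Try this on three samples, recording how many calls each caller contributes and each step removes, and you'll see which source dominates. If counts stay high, compare them by library batch and inspect about 20 calls in IGV. Weak, scattered junctions concentrated in one batch suggest a preparation problem. Well-supported ones near copy number changes may be real, as high-grade serous tumors are heavily rearranged.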